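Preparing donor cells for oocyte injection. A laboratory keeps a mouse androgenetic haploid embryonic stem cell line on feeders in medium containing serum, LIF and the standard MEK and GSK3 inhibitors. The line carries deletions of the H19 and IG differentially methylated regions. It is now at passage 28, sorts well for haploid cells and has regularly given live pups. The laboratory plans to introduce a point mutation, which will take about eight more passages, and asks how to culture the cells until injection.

Keep the line in its established medium and edit it as usual. Sort regularly for haploid cells, expand single clones, confirm the mutation and both deletions, and check chromosome content before injection. Freeze some unedited cells as a reserve.

The choice of medium becomes critical when a donor line depends on paternal methylation at intact H19 and IG regions. MEK inhibition erodes that methylation, and it also declines gradually when a Src inhibitor is substituted but serum is retained. Such lines are therefore derived with the Src inhibitor, GSK3 inhibitor and LIF present from plating, and are moved from serum to serum-free N2B27 after one or two passages.

In this line, both regions have been deleted. The deletions stand in for the silencing that paternal methylation normally provides, and further culture cannot undo them. There is no methylation at these sites to protect or to measure. Deriving a new line or changing a medium that works would cost time without addressing any problem that these cells have.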